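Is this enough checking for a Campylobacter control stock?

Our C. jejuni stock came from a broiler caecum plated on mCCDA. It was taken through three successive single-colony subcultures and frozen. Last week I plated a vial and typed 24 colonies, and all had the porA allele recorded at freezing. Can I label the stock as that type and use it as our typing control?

Yes. Matching picks mislead when the plated material holds a mixture, as caecal contents often do, because some abundant types may grow without turning up among the separate colonies. Your stock, however, went through three single-colony subcultures, which removed the gut mixture before this plate was made. You are confirming the identity of a purified isolate, and 24 matching colonies are ample for that. Label it with the recorded porA type and use it as your control. The label describes the stock and makes no claim about what dominated in the bird.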